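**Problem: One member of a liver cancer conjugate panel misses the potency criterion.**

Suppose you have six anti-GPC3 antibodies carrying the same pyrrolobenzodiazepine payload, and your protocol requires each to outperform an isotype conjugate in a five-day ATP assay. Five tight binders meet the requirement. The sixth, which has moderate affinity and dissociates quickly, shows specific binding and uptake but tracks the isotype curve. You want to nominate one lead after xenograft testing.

The usual response is to discard the sixth conjugate and compare the rest at a high dose, which can lose the most effective candidate. With this target and payload, a moderate binder can resemble isotype in culture yet control tumors at low doses that allow regrowth under tighter binders. High doses make them look alike.

Nonspecific payload killing probably masks the moderate binder's targeted delivery on the plate. In mice, tighter binders remain near vessels and disappear from blood sooner, presumably because GPC3 traps and clears them.

1. Set up one xenograft model with the sixth conjugate, the best killer from the ATP assay and the isotype conjugate.
2. Match drug loading and give equimolar doses.
3. Include a fully active dose and about one third of it. Expect ties around 2.5–5 mg/kg and separation around 0.6–1.5 mg/kg, depending on the model. If the candidates still tie, reduce the dose again. Reaching a dose where the favorite only partly controls tumors matters most.
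4. Follow tumors for six to seven weeks, because regrowth can take a month to show.
5. If you compare exposure, collect blood for at least three weeks. The first week's profiles can be indistinguishable.
6. Evaluate tolerability separately, as the most effective conjugate can still be too toxic.
7. Remove the potency criterion if the sixth conjugate beats isotype and matches or outlasts the favorite at the partly effective dose. In its place, try advancing candidates on specific binding and internalization, each scored as pass or fail. Keep the ATP assay for payload sensitivity and background killing.

Efficacy does not follow the order of affinity, so weak binding alone earns no nomination, and the culture favorite remains the choice if it also wins in mice. Keep the sixth conjugate in contention, and nominate the tolerable candidate with the longest low-dose control.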